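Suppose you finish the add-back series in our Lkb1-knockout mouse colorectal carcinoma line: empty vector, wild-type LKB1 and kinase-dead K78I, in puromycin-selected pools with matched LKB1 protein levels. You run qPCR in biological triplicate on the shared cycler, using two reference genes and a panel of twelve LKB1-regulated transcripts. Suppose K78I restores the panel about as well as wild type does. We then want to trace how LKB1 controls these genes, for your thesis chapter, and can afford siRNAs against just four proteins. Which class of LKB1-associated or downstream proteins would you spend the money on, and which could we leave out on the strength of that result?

The tempting reading is that LKB1 acts as a scaffold, so we would target binding partners such as STRAD and MO25 and drop the AMPK-family kinases. Let's see whether the result carries that much weight.

Puromycin selection and vector effects are covered by the empty-vector pool. Two reference genes, triplicates and twelve transcripts make a normalisation or cycler artefact unlikely. Matched protein levels mean that K78I isn't simply more abundant than wild type, but they don't tell us how either compares with endogenous LKB1, and selected pools often overexpress.

Now we follow the mutant into the cell. It can still join STRAD and MO25 and meet its substrates. Replacing the ATP-positioning lysine cripples catalysis, but such substitutions don't always abolish it, and we haven't measured what remains here. A small residual activity, multiplied by overexpression and accumulated over days, could phosphorylate enough SIK or AMPK to matter. Active SIKs then phosphorylate many CRTC and class IIa HDAC molecules, keeping them out of the nucleus, so the transcripts could be fully restored well below wild-type LKB1 activity. Wild-type plasmid or cells straying into the K78I pool could also give rescue, and a total LKB1 blot wouldn't show it. Our qPCR cannot separate either case from true kinase independence. Nor would a STRAD or MO25 knockdown, since both also support catalysis.

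So we can't leave out any class on this result, and dropping the substrate kinases risks discarding the real pathway. Before ordering, we should blot the three existing pools for LKB1-dependent phosphorylation, including AMPK Thr172 under energy stress and a SIK readout such as CRTC2 phosphorylation. Unless K78I looks like empty vector there, we spend the money on the downstream kinases. SIK1, SIK2, SIK3 and AMPKα1 are my best guess, with the SIKs also knocked down together because they are redundant. Only rescue without that signalling would justify moving the money to binding partners.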